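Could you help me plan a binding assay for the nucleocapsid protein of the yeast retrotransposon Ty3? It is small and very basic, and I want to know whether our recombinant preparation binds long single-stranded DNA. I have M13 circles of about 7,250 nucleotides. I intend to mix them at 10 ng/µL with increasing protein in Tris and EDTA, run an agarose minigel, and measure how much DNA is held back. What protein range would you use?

Change the conditions and the scoring first, because bound DNA may run ahead of free DNA. A long single strand is a loose coil, and a protein that bridges its segments can shrink it enough to outweigh the added mass and lost charge. Concentrated DNA without salt or magnesium favours a separate step, aggregation, so your design could mostly measure clumping. This behaviour is known mainly from HIV-1 NCp7, and you will need to establish the thresholds for Ty3 yourself.

1. Calculate the absolute concentrations as well as the ratio. Multiply ng/µL by three to get approximate µM nucleotides. Reduce your DNA to 1 ng/µL, or 3 µM nucleotides.

2. Incubate for 30 minutes at 37 °C in 100 mM NaCl and 1 mM magnesium at pH 7.4. Longer incubation encourages aggregation, while cold delays compaction.

3. Titrate through saturation with 0, 0.05, 0.1, 0.2, 0.3, 0.4, 0.6 and 1 µM protein. NCp7 compacts most near one protein per 8–10 nucleotides, which here is 0.30–0.38 µM.

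4. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, and stain afterwards.

5. Locate the free circles and any linear contaminant in the control, then score both sides of the circle band. A faster band indicates binding with compaction, and a slower band suggests coating without strong compaction. A trailing smear or well signal suggests aggregation, which excess protein and linear DNA promote. Judge an unchanged band against the whole series.

6. Check your assignments by diluting both partners at a fixed ratio, which should favour a fast band over a smear. Confirm individual compact particles by atomic force microscopy or light scattering.

If the band moves progressively forward as protein rises, count that as evidence of binding even when nothing is held back.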